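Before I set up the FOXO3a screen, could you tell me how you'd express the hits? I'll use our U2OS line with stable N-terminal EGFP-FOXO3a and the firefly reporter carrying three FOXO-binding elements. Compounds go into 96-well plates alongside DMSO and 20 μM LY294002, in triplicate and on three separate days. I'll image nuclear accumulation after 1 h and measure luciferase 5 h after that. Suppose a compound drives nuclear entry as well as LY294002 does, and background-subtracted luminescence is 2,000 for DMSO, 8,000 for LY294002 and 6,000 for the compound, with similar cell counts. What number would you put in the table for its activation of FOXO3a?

Let's put the scale on the board first. DMSO gives 2,000, so LY294002 adds 6,000 and the compound adds 4,000. The compound therefore produces two-thirds of the reference response. Dividing 6,000 by 8,000 would give 75%, but that credits it with basal activity.

Now imagine that number proves misleading even though the plates looked fine. Could EGFP have impaired FOXO3a? It sits at the N-terminus, away from the forkhead domain and the C-terminal activation domain, and it is present in every well. A uniform loss of activity would largely cancel, so the tag would have to affect the two treatments differently. We have little reason to expect that.

We could also be crediting FOXO3a with work done by endogenous FOXO1 or FOXO4, which recognise the same elements. The fourfold reference response wouldn't reveal this. However, overexpressed FOXO3a is likely to contribute substantially, and we see it entering the nucleus. This mainly affects how we name the column, and knockdown can settle it for the leading hits.

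The other blind spot is a compound acting on luciferase itself or on general expression, which neither DMSO nor cell counts would expose. Modest inhibition could explain the gap between 6,000 and 8,000, while enzyme stabilisation can raise the signal. That affects a minority of library compounds, and independent nuclear entry makes a wholly false hit unlikely here. A mutated-element or constitutive firefly reporter is the appropriate follow-up.

We'd enter 67%, labelled as FOXO reporter activation relative to 20 μM LY294002, calculated as 100 × (6,000 − 2,000)/(8,000 − 2,000) using each plate's own controls. Beside it, we'd list threefold induction over DMSO and nuclear accumulation of about 100% of the reference. Keeping these separate is useful because equal nuclear entry need not produce equal transcription.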